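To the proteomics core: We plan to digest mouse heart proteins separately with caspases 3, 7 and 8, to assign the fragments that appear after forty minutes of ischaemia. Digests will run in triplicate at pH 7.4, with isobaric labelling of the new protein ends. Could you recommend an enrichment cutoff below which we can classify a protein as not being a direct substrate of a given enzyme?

Thanks for writing ahead. Your cutoff would be applied to many different enzyme and substrate pairs, all tested in one environment. A low score can then mean either inability or unsuitable surroundings, and statistics cannot separate the two. Cell biologists encounter this when they give lung cells from stem cells the same fibroblast support as donor cells: the shared culture itself erodes the identity being scored.

For you, the doubtful condition is pH, because ischaemic heart muscle acidifies. Any pair that works mainly in acid would fall below the line, and its fragment could be credited to the wrong caspase.

Caspase-8 offers a warning. It cuts gasdermin E weakly in ordinary buffer but distinctly better at pH 6.5, at the site that caspase-3 uses, and seems to bypass caspase-3 in acidified cells. That evidence is narrow, and your pairs may differ. Before we set a cutoff, please run a pilot at pH 7.4, 7.0 and 6.5, going lower if your tissue does. Include an enzyme-free sample at each pH to reveal the tissue's own proteases. We can then set the threshold from replicates at the intracellular pH measured during ischaemia, and report each negative with the pH tested.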